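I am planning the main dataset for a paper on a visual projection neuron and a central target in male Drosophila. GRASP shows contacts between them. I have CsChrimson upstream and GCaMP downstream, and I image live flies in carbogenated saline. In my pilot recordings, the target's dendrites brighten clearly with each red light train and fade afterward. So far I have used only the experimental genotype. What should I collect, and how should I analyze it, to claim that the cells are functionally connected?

Stay with ordinary saline, add negative controls, and replicate across flies. An anatomically supported connection sometimes stays silent because inhibition masks it, and that is when a bath of picrotoxin and CGP54626 is worth using. Your dendrites already answer every train, so there is no missing response to uncover. Those drugs would add spontaneous activity without helping your claim.

First, fix the imaging site on the dendrites where the GRASP signal lies. If you also record axons, give them their own analysis, because the compartments can behave differently. Use males of one mating history, and treat any females as a separate dataset.

Next, give every animal the same stimulus. A reasonable standard is 10 ms red pulses at 40 Hz for 5 s, delivered four times with 20 s between trains. Hold light power and imaging settings constant.

Your most important addition is a control group raised without retinal or lacking the CsChrimson driver. Interleave these animals with the experimental flies and illuminate them identically. This matters especially in a visual circuit, where the light could excite the target through the eyes. Aim for around 10-20 flies in each group.

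Then convert each trace to ΔF/F = (F − F0)/F0, using the average fluorescence from 10 s to 0.2 s before the train as F0. Measure the area from light onset until 1 s after the train ends, relative to the second just before onset. Average the four trials so that each fly contributes one value. Compare groups with Mann-Whitney tests, applying Holm correction across comparisons.

If the rise is locked to the light and exceeds that in controls, report a functional connection under drug-free conditions. Avoid calling it monosynaptic on this evidence, since an intermediate neuron could carry the signal. Should directness or transmitter identity matter later, you already have a response to challenge with tetrodotoxin or excitatory receptor antagonists.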